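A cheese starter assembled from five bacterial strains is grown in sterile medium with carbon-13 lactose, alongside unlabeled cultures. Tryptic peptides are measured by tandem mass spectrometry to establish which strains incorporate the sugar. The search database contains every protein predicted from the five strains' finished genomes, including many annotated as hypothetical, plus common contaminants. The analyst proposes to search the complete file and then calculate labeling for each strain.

Each spectrum comes from a real peptide, and a search awards it to the best-fitting candidate. Decoys estimate errors provided that wrong candidates fit only by chance. Candidates inferred from the spectra themselves break that condition, because same-mass misreadings can outcompete the truth and must be removed beforehand.

Here, the candidates come from finished genomes, independently of the spectra. It follows that no fitted rivals exist, and pruning hypothetical proteins would risk discarding real sequences. Search the complete file with trypsin specificity, apply the normal 1% false discovery rate, and quantify incorporation by strain.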